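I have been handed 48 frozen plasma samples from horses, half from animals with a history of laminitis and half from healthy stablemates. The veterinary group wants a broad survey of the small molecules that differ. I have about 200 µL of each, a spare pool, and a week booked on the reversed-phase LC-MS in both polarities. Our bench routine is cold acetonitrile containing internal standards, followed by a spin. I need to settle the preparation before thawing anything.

Many hydrophobic metabolites in plasma travel bound to carrier proteins. Direct precipitation may drag them into the pellet, leaving weaker, noisier peaks, and my standards could miss this because they never equilibrate with the protein.

So I will bring the plasma to 1% (v/v) formic acid before adding solvent. Less falls short, and neither acidifying the finished extract nor using an acidic mobile phase restores the signal.

Each 45 µL gets 5 µL of 10% aqueous formic acid, a 30-second vortex and the same brief wait on ice. Then I will add 200 µL of cold acetonitrile, vortex, chill for 30 minutes, spin at 16,000 × g for 15 minutes at 4 °C and keep the supernatant. Blanks and pools get identical treatment.

I expect stronger signals in both polarities and better repeatability mainly in positive mode. The mechanism is unproven and horses may differ, so I will first extract five pool replicates each way. If intensity rises, coefficients of variation fall and our priority analytes survive, all 48 get the acid.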